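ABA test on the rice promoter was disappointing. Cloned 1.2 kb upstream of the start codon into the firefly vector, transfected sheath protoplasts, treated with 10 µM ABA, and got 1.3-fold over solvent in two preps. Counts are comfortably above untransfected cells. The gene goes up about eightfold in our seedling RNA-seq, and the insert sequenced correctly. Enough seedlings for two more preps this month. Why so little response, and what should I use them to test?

Most likely either the protoplasts respond poorly to ABA, often because isolation stress has already raised the baseline, or your fragment lacks the necessary elements. The seedling response could also be indirect or occur in another tissue.

- Use the first prep to compare your construct with a known ABA reporter, such as Rab16A or wheat Em, at 0, 10 and 50 µM fresh ABA overnight. Save cells for qPCR of your gene and Rab16A.
- Let that decide the second. If the endogenous gene and control reporter respond but your construct doesn't, try 2 to 3 kb plus the first intron. If transcripts rise but neither reporter does, luciferase made before treatment might be masking induction, so test adding ABA sooner after transfection. If nothing responds, shorten the digestion and cotransfect OsbZIP23 to boost signaling. If only the controls respond, spend the seedlings on a root and shoot ABA time course.

Beforehand, scan the locus for ABREs outside your fragment.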